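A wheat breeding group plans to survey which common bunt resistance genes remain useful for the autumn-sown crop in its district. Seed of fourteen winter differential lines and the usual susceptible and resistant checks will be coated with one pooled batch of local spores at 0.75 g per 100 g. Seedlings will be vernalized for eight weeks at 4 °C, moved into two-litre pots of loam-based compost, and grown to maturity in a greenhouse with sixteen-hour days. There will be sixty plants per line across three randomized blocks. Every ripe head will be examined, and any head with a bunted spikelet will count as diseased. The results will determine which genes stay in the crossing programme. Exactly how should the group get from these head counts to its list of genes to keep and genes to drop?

The usual route is to divide bunted heads by total heads for each line, calling a gene effective at 10% or less and overcome above that. The question is whether those percentages would mean the same thing in the district's fields.

A clean line might simply have escaped infection, particularly if the seed germinated warm before vernalization. The susceptible check tests this, since heavy disease there shows that the spores and conditions worked. Examining every head guards against missed partial infections, and randomized blocks deal with bench position. Heads on one plant are not independent, however, so sixty plants cannot resolve small differences near the cutoff.

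Pooling could dilute a rare virulent race until it produces only a few bunted heads. A low score therefore describes resistance to that batch and does not prove that virulence is absent locally.

The checks cannot dispose of the growing environment. Bunt resistance acts while the fungus grows towards the developing head, and its expression can vary with temperature and development. Eight weeks of steady cold followed by long greenhouse days differ considerably from a field winter. Rapid growth might let a moderately resistant line outgrow the fungus, or greenhouse conditions might weaken a gene that holds outdoors. Either could happen while both checks behave perfectly, because they do not represent every gene. This is only a risk, but it bears directly on an expensive breeding decision.

The group should therefore calculate percentages by block and line, accepting the run only if the susceptible check is heavily bunted, preferably above 50%, and the resistant check is nearly clean. Genes at 10% or less become provisional keeps and those above become provisional drops, with lines whose blocks straddle the cutoff left undecided.

Before discarding anything, it should sow all fourteen lines and both checks, with the same spore batch, in a replicated local autumn nursery. Genes passing in both settings stay, those failing in both go, and a valid field result decides disagreements. Most extreme classifications will probably hold, while confidence in intermediate ones should remain low until that harvest.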